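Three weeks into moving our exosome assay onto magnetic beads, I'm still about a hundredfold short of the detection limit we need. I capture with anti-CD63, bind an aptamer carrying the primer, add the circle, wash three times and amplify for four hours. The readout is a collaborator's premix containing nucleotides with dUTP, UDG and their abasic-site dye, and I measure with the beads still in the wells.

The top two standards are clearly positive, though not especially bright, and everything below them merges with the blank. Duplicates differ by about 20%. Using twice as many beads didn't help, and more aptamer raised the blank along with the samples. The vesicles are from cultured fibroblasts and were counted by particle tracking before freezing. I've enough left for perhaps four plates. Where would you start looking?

I'd start with the beads in the light path. Magnetic beads absorb and scatter light, can autofluoresce and settle unevenly, which would explain dim standards, poor duplicates and no gain from doubling them.

You can test this without vesicles. Amplify a dilution series of primed circle in solution, read it, add your usual beads and read again. If the signal drops, release the product before measuring: try 80 °C for ten minutes, then magnetize and transfer the liquid. Check that the fluorescence survives heating. The magnet alone would remove your tethered product too.

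If that series is dim even without beads, suspect the premix and ask how much dUTP it contains. High fractions light up first, but around 1% can be brighter after several hours, possibly because crowded dyes quench each other. Your optimum may differ, so try dUTP at 0, 0.5, 1, 2, 10 and 50% of the dTTP pool, judging at the full four hours. Also compare the premix with amplification first and UDG and dye afterwards. SYBR Gold on a parallel reaction will show whether DNA is being made, and is your fallback readout.

Next comes nonspecific aptamer binding, given your rising blank. Run vesicle-free blanks with and without aptamer. If they differ, use less aptamer, block with 1% BSA and 0.1 mg/mL tRNA, and change tubes at the last wash.

Then spend one plate on the best conditions, checking the unbound fraction for CD63. Particle tracking counts CD63-negative particles too, and freezing loses vesicles, so you may have less target than you think. A hundredfold will probably take several fixes, with hyperbranched RCA in reserve once the blank is low.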